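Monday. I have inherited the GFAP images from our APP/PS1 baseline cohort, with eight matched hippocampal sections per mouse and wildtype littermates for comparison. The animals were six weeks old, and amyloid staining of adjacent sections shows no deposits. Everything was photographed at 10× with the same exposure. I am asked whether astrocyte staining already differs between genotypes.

I will apply one fixed threshold and compare ordinary coverage, 100 × summed positive area / summed region area, per mouse and subregion.

Could that number hide anything? It can in plaque-bearing brains, where GFAP-rich clusters may be offset by loss between deposits. Labs disagree about that effect, so in older animals I would test for it by also measuring only the large objects in the mask. But these six-week-olds have no plaques for astrocytes to gather around, and size filtering should add little. I will check the overlays as usual and report total coverage.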